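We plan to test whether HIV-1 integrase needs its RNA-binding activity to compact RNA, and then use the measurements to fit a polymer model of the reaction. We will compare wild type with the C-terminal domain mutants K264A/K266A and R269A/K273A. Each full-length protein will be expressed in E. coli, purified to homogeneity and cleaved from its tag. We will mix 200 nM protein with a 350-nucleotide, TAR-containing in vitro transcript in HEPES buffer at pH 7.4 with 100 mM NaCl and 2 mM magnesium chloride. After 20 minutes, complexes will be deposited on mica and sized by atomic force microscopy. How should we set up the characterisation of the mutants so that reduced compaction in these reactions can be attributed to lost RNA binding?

My first instinct is to treat these mutants as established RNA-binding defects and simply compare particle sizes. Both remove basic residues involved in RNA contact, but I need to consider what else could give the same images.

Tags and contaminating proteins are dealt with by cleavage and purification. Gross misfolding seems unlikely for alanines at exposed positions near the end of the domain. Mica could select or flatten particles, although identical deposition alongside RNA alone should leave a large difference interpretable.

Do I know that the mutants fail to bind here? A defect with a short TAR hairpin need not hold for 350 nucleotides at 200 nM protein, where several weak contacts could add up. They might coat the transcript yet fail to bridge it, which would mean something quite different in a polymer model.

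And do I know that binding is all they change? Integrase forms dimers, tetramers and larger assemblies, and the C-terminal domain contributes to those contacts. Purity says nothing about this, and a normal gel filtration profile in concentrated, high-salt stock would not establish behaviour at 200 nM in 100 mM NaCl. Altered assembly or solubility could reduce both binding and compaction, producing a convincing correlation with the wrong explanation. That is the risk I would least want built into the model.

I would therefore keep the AFM comparison and add two measurements on all three preparations, in the reaction buffer after 20 minutes. The first is mass photometry without RNA, at 200 nM if the instrument permits, comparing oligomer distributions and particle counts. The second is a binding titration spanning 200 nM with the actual transcript at its AFM concentration.

I would attribute reduced compaction to lost binding only for a mutant with wild-type-like assembly and reduced occupancy, and fit the model to that measured occupancy. I am fairly confident both mutants will compact less, but only moderately confident that both will qualify.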